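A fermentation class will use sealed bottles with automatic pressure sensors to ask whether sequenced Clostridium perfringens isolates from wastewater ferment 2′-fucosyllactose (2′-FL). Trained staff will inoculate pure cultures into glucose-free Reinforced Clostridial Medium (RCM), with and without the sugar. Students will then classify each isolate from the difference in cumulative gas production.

**1. Would matching gas curves show that an isolate cannot use 2′-FL?**

No. In RCM, C. perfringens levels off early and consumes little 2′-FL, although the same strains consume it and yield more organic acids in yeast-Casitone (YC) medium. A pressure sensor reports only what happens in the bottle. However sensitive it is, it cannot reveal what the isolate would do in another broth. Replacing turbidity with gas therefore leaves the risk of a false negative in place.

**2. What must be done before a negative is recorded?**

Change the medium and measure the sugar itself. Make YC by following the YCFA recipe without fatty acids or the usual sugars. Incubate each isolate for 48 h in bottles with and without 1% 2′-FL, which is about 20 mm in concentration when written as millimolar (20 mM). Include uninoculated bottles and a strain known to use it.

At the end, measure growth or organic acids, and separate the supernatants by thin-layer chromatography with 2′-FL, lactose and fucose as references. Record use in YC if 2′-FL has decreased and growth or acids are above the no-sugar bottle. Failing that, record "use not detected" with the conditions, but only if the reference strain consumed the sugar. Mention any splitting that leaves both lactose and fucose in the broth.

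**3. Suppose an isolate remains negative but has a GH95 fucosidase gene. Should the class try a third medium?**

That depends on whether the enzyme could encounter the sugar. Check that the gene is intact, whether it encodes a secretion signal peptide, and whether the genome has a fucosyllactose transporter with its binding protein. An intracellular enzyme without the transporter explains the negative, which should then be accepted for pure culture. Predicted secretion, as expected in C. perfringens, makes use plausible, though some such strains still perform poorly. Set up a third medium for this isolate if its gene is intact and either route is present.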